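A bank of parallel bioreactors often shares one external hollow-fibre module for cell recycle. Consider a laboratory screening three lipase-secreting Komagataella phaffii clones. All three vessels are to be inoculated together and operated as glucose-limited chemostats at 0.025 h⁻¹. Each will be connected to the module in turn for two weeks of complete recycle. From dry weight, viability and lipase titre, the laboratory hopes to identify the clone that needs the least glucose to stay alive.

Stagger the inoculations so that every clone spends the same, limited time as a chemostat. Otherwise, clone identity is confounded with position in the queue.

A waiting culture may look steady, but the familiar five volume changes only describe replacement of the medium. Neither that rule nor a low generation count guarantees equal adaptation to near-zero growth. In recombinant K. phaffii at this rate, waiting roughly another week can almost double subsequent maintenance and reduce viability and biomass yield.

1. Set an earliest and a latest switch time. Volume changes equal dilution rate times hours. Aim for about seven, here 280 hours, and confirm steady state.

2. Count backward from each date on which the module will be free, allowing for the batch phase. If a booking slips, inoculate later.

3. Fit each biomass curve using qS = μ/YXS + mS + qP/YPS. Here qS and qP are glucose uptake and production per viable biomass, μ is growth rate, mS is maintenance, and YXS and YPS are maximum biomass and product yields. Measure viability throughout and include death, since dead cells are recycled too.

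4. Predict each curve from slow chemostats of the same clone. Regress qS − qP/YPS against μ in moving windows of three dilution rates, and take the parameters where they stabilize. With negligible death and production, viable biomass approaches D × CS/mS, where D is perfusion rate and CS is feed glucose concentration. If biomass falls short, check chemostat duration, membrane leakage and feed errors before rejecting the clone.

5. Analyze runs with unequal durations separately, provisionally expecting higher maintenance and poorer survival after the longer wait.

Seven volume changes is a working target. The evidence is confined to one strain and dilution rate and establishes no threshold, optimum or mechanism. To find an acceptable window, replicate one clone at two or more durations.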